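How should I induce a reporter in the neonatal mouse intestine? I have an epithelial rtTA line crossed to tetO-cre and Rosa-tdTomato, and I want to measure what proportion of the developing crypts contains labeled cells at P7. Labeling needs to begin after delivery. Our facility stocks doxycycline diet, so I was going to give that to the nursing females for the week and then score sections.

Inject half the pups in a few litters with doxycycline at birth, and see whether they label better than littermates relying on the diet. Bench experience says the diet alone marks far fewer cells in lung mesenchyme of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice during the first week. For your driver and tissue, that is a reason to check, since poor induction could leave crypts blank that should have been red.

The dose is 100 mg/kg, given once intraperitoneally at P0. Weigh each animal: at 10 mg/mL in sterile saline, a 1.7 g pup takes 17 µL. Use a 30-gauge or finer needle, watch for fluid escaping, and give the remaining pups vehicle. All the nursing females get food with 625 mg doxycycline per kg from P0 through P7. Dosing a female by injection is no replacement, as delivery would still depend on milk.

Score the fraction of driver-expressing cells that are red in each group, with undosed mice of the same genotype for background. Make the injection part of your crypt experiment unless the vehicle group labels about equally well.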